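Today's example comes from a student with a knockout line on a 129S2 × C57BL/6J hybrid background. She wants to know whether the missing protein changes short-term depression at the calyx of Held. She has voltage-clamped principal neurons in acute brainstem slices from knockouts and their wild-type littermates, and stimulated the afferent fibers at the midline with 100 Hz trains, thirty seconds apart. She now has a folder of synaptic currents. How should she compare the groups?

Ordinarily you divide the late responses by the initial one, and the weakness of that ratio is that it assumes the synapse started out rested. In a living mouse, the ear drives this pathway even in silence. Under ketamine-xylazine, these hybrids fire spontaneously about twice as fast as C57BL/6J mice, and sound adds very little depression, probably because the baseline is already depressed. For that experiment you would want young adult C57BL/6J animals, and especially their cells firing below about 20 Hz.

But look at her preparation. She cut slices. The calyces are disconnected from the cochlea, and their axons are essentially silent until she stimulates them. Thirty seconds allows recovery between trains, so her first response really does come from a rested terminal.

She should therefore keep her mice and do the ordinary analysis. For each cell, she averages the last few current amplitudes in the train and divides by the first. Then she compares knockouts with littermates, allowing for cells that came from the same animal.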